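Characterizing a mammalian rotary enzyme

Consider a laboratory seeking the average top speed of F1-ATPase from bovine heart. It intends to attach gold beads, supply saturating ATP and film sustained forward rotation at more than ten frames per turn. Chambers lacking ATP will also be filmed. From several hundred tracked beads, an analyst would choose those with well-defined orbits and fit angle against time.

Test this selection before publishing its average. For wild-type yeast F1 bearing 60 nm gold, it gives a maximum speed some 20% lower than selection and measurement by power spectrum. Should the bovine enzyme behave likewise, the chosen orbits would understate its speed.

Calculate each single bead's two-sided spectrum of x + iy, calling forward power F and reverse power R. Above the drift frequencies, accept beads whose sum(F − R)/sum(F + R) reaches 0.15 overall and 0.2 while turning, adjusting against the ATP-free chambers. Read speed from the center of a Gaussian fitted to F − R.

Measure the chosen beads both ways, excluding tracks with over 2% of points within a third of a radius of the center. Investigate any mismatch through center crossings, pauses and frame rate. Then compare their spectral speeds with the other rotors', using enough beads to detect a 20% gap.

A student might ask, "Do we actually know why the yeast numbers differ?" The likeliest explanation is that the eye favors slow beads, though the two speed calculations could also contribute. That is why both comparisons are needed. Keep the original procedure if neither reveals a difference, and change to spectra if the chosen beads lag.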